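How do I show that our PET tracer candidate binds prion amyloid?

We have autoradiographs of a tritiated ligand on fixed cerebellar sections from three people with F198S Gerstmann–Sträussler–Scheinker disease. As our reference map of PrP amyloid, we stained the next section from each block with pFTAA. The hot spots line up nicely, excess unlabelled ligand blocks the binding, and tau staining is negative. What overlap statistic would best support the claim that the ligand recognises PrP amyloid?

Even perfect overlap with that map would not establish the claim. Oligothiophenes such as pFTAA and HS-84 can pass over the PrP cores in F198S cerebellum and label a collar around them, which appears to be amyloid-β (Aβ). A ligand that bound only Aβ could give you matching hot spots and full blocking in tau-negative tissue.

Rebuild the reference first.

1. Close to each autoradiography section, prepare thioflavin S, pFTAA, Aβ and PrP stains. Choose a mid-region PrP epitope, since terminal ones miss cores. Leave formic acid out of the dye protocols, and process a proven pFTAA-positive specimen with them.
2. Without consulting pFTAA or the autoradiograph, outline cores that carry both thioflavin S and PrP signal. These count as amyloid however dark they look with pFTAA.
3. Grade cores and collars separately in all three people, and test the collars by pFTAA and Aβ double labelling. The Aβ interpretation has only limited, qualitative support, and collars need not be present everywhere.
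4. Keep pFTAA as a reference only if it shows the same cores. Otherwise use thioflavin S, removing Aβ collars with the help of both antibody stains, because thioflavin binds both proteins.
5. In matched regions, calculate 100 × confirmed core area / sampled tissue area. Tabulate Aβ area and total PrP area separately, as the latter includes nonamyloid material.
6. Subtract blocked from total ligand binding, and plot the difference against each measure within each donor.

Your autoradiographs may not resolve a core roughly 30 µm wide from its collar, so the most informative places are those with confirmed cores and no Aβ. Binding there supports a PrP-associated target, and areas with only diffuse PrP help to test whether it is amyloid. Include Aβ-rich tissue without prion disease as well. If cores and Aβ always occur together in your material, say that these images cannot distinguish the two targets.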